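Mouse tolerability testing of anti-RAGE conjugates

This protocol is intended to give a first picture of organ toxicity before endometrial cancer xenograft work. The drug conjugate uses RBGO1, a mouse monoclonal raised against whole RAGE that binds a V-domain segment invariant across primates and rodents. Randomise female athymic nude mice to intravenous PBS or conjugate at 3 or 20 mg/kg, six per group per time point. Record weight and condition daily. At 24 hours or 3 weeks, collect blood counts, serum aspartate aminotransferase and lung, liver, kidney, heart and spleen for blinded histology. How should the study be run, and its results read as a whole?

Let's follow the conjugate from the tail vein. Its first specific destination is healthy tissue bearing RAGE, above all the lung. If the antibody ignored mouse RAGE, we would miss that toxicity entirely. But its binding segment is invariant across primates and rodents, and it was raised against the whole protein, so we have good reason to expect recognition of the mouse receptor. A loss of affinity large enough to matter at 20 mg/kg is unlikely.

The remainder circulates, binds some soluble RAGE, or is taken up and degraded, largely in the liver and spleen. Released payload can then reach marrow and the excretory organs. Soluble RAGE should be far too scarce to absorb these doses, and our blood counts, enzyme measurement and histology cover the main destinations. They will detect injury from either bound conjugate or free payload, although they cannot by themselves distinguish the two.

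Finally, injury has to be visible when we sample. The 24-hour groups capture acute damage and the three-week groups capture persistent or delayed damage. A blood count dip could come and go between them. That limits what we can say about transient effects, but daily weights and condition should reveal substantial illness, which is adequate for a first screen.

We can run the study as planned, with preset humane endpoints, consistent inflation fixation of the lungs, and blood and tissues collected from any animal removed early. We should compare each dose with its time-matched PBS group and look for dose-related agreement among the readouts. Raised aspartate aminotransferase points to the liver when histology agrees, since muscle injury and haemolysis also raise it. Early changes absent at three weeks suggest recovery, while persistent lesions argue against that dose. Clean results would support proceeding to xenografts and would count as meaningful preliminary evidence of single-dose tolerability, including in normal RAGE-bearing organs.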